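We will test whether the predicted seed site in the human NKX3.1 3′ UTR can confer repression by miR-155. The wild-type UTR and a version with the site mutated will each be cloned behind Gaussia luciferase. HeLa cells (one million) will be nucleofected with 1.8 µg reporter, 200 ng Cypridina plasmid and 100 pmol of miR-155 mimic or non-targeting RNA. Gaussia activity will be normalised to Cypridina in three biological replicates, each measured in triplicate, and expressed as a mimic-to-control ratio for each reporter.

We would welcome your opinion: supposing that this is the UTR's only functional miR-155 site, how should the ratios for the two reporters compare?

A functional seed site lets miR-155 recruit Argonaute to the reporter transcript, reducing its stability and translation. Mutating the only such site should remove that response.

One concern is that 100 pmol of mimic may raise miR-155 far above natural levels. That is likely, and could exaggerate the repression compared with that in a normal cell. However, the question is whether the site can confer repression, and a high dose is a fair test of that. To spoil the comparison, excess mimic would have to repress the reporter strongly regardless of the site, and the mutant would reveal this. General effects on expression or secretion should largely cancel through the non-targeting control and Cypridina, which is also secreted, and any remainder should affect both reporters alike.

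The wild-type mimic-to-control ratio should therefore fall below one, perhaps to 0.5–0.8 as a rough estimate for a single site, while the mutant ratio should stay near one. A wild-type ratio reproducibly lower than the mutant ratio would show that the site confers repression by miR-155 in this reporter. Whether natural miR-155 levels regulate endogenous NKX3.1 is a separate question.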